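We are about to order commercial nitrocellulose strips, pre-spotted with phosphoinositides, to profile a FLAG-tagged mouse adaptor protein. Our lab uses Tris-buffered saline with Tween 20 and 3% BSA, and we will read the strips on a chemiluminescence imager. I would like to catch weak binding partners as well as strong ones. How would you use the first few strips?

Lipid spots can give faint, erratic or absent signals when a membrane is blocked before it meets the protein. This is known for hand-spotted PVDF in PBS with Tween, where one slightly longer incubation with blocker and protein together works better, perhaps partly because of the extra time. With bought nitrocellulose strips and Tris, the combined step is still your best bet, but check it before relying on it.

Run replicate strips both ways. Put one set, dry, straight into fresh blocking buffer containing 1–5 µg/mL adaptor. Block the other set first, then add the same concentration of protein. Give both sets 1.5 hours with protein at room temperature, so that time cannot explain a difference. Wash and apply antibodies identically, and image everything in one unsaturated exposure. For each format, include a blank spot, nonbinding lipids, an unrelated FLAG-tagged protein and a known binding pair.

Keep pre-blocking only if it gives at least as much signal or the combined step lights up your negative controls. Otherwise, profile with the combined step and confirm new partners by liposome sedimentation.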